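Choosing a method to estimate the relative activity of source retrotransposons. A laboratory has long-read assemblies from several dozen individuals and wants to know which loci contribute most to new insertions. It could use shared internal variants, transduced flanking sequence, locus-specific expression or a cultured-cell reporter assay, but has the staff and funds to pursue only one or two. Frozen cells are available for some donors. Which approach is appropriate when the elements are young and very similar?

Use transduced flanking sequence as the main method. It can identify a source even when the elements are nearly identical, and the assemblies already contain the data. Count independent insertions per source, including non-reference sources, and allow for each source's allele frequency. Only a minority of insertions carry transductions, so sources with strong polyadenylation signals will be undercounted. For SVAs, length and unique-mapping filters lose more, so check very short segments against candidate sources' flanks, allowing for chance matches, and resolve multiple hits by excluding other transduced copies.

If these are L1s, spend the remaining effort on a reporter assay of the top five to ten loci, plus a few intact ones without transductions. Clone the donors' alleles from the frozen cells, sequence each construct, and include active and reverse transcriptase-dead controls. This measures capacity to move outside native chromatin.

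Internal variants offer cheap corroboration but little resolution here, and expression in frozen cells may poorly reflect the germline.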